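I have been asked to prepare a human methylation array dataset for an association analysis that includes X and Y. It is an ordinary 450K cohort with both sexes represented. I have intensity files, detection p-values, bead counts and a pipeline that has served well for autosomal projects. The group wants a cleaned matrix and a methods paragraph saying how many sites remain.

A rushed methods paragraph would claim that variant-affected probes had been removed when every one on X might still be there. It might even quote over a thousand X exclusions, extrapolated from the whole array. Polymorphism lists don't cover chromosomes evenly enough for that. Chen 2013 supplies a cross-reactive list that reaches X and Y and a polymorphic list that reaches neither.

My first and most important job is therefore to look up every list's probes in the manifest and count them, without duplicates, by chromosome. I'll read an empty X row as absent coverage. A polymorphic Y count below ten, even zero, is ordinary.

Second, I'll pick an up-to-date variant list that I can see includes X, ideally covering the extension site and the last five bases of each probe. With minor allele frequency above 1%, I anticipate losing around 150–180 X probes, or 1–2%. That won't prove how many are really affected, because definitions vary. If our participants are underrepresented in variant databases, I'll look for genetic artifacts in the fluorescence intensities too.

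Third, cross-reactivity gets its own check and filter, which should take something like 800–1,300 X and 115–175 Y probes.

Fourth, I'll restrict Y detection and variability calculations to samples with a Y. Otherwise, background readings could make most good Y probes fail. I needn't split the cohort for bead counts or X detection.

Fifth, if anyone wants to infer X inactivation from promoters, I'll consider excluding repeats and cancer-testis promoters, the latter tending to be methylated regardless. Hits in remaining repeats or the X-transposed region will need an alignment check.

Last, I'll build a chromosome-by-step loss table and chase any unexpected zero or near-wipeout. My paragraph will give versions, thresholds and real removals, and will call X unfiltered for polymorphisms if the list used missed it. Autosomal filtering stays unchanged.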